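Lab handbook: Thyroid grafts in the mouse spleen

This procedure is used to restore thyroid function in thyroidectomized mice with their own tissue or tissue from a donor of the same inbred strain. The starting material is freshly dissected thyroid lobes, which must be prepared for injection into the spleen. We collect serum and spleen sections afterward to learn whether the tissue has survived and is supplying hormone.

Fragment size matters most, so use the largest pieces that can be injected safely.

1. Move the spleen under the skin one week beforehand, keeping its vessels intact. This eases injection, although it may not be essential.
2. Cut each lobe into about three pieces and trim them to 0.7 mm. Finer mincing seems helpful for oxygen supply, but pieces near 0.2 mm tend to disappear within a month. The spleen restores perfusion in about two days, so cutting damage probably matters more than central hypoxia. For width d and damage depth t, the undamaged fraction is about (1 − 2t/d)³. Assuming t is 0.05 mm, that gives 63% at 0.7 mm and 13% at 0.2 mm. This explanation is untested.
3. Suspend 1.5 mg, roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid. This carries the tissue, but is not a proven requirement.
4. Inject through a 20G needle. Soft tissue deforms through the roughly 0.6 mm bore, so do not trim it to fit.
5. If pilot animals bleed, change to 0.5 mm pieces and a 23G needle. The spleen is thin, which makes 0.7 mm a practical ceiling rather than a proven optimum.
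6. Measure serum T3 and T4 at four weeks, when they should be about normal. A fall after splenectomy confirms that the graft supplied them.
7. Section the spleen serially and count follicles every 50–75 µm, recording colloid, intact epithelium, and necrosis. Fluorescent donor tissue makes grafts easier to find. Counts dip before rising between weeks two and eight, so a low early count does not establish failure.

Expect frozen tissue to recover more slowly and mismatched tissue to be rejected. Do not assume these sizes suit muscle or subcutaneous sites, where necrosis can be extensive. Evidence on size is thin and results differ between labs, so confirm survival in a pilot.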